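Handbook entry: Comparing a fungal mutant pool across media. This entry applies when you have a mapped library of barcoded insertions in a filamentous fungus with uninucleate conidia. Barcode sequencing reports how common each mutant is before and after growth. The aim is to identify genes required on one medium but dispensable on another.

1. Grow the pool on agar and take DNA only from newly formed conidia. Expect replicate fitness correlations of roughly 0.6 this way, whereas biomass shaken in broth, as for yeast, may give just 0.1.
2. Draw the starting reference, test inoculum and control inoculum from one fresh spore suspension. Matched control plates reveal mutants that sporulate badly everywhere.
3. Mix each replicate's mature spores thoroughly, so that the extracted portion represents the whole harvest.
4. Average log2(final proportion / reference proportion) over each gene's barcodes, because single insertions can mislead.
5. Accept defects with fitness under −1.5 and fitness/standard error under −3 against both reference and control, so that hits are specific to the condition. Verify them in individual strains.
6. Try a small batch before committing the library, because support comes from a single species. Inspect replicate agreement as well as positive controls, which can pass in a noisy screen.
7. Choose another assay if your condition prevents sporulation or your question concerns submerged growth, since plate spores cannot report on either.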